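A cell biologist would expect cells engineered to make a protein to contain more of it. With the self-repressing clock protein CRY1, however, working clones can contain less, possibly because feedback cuts native production and protective partners. Screening for abundance discards them. More generally, demanding the usual sign of an event rejects genuine cases that lack it.

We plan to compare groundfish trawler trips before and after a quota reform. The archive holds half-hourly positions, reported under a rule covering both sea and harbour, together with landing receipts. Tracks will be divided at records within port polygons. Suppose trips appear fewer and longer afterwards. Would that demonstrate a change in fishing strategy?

The parts correspond as follows.

- A working clone corresponds to a real port call.
- Increased protein corresponds to an in-port record.
- A discarded clone corresponds to a silent call, whose loss joins two trips.

Fewer, longer trips are just what increased harbour silence would produce, so strategy is only one explanation. Even under a reporting mandate, around an eighth of trips can lack a port record at departure or return.

Biologists can rescue clones by measuring repression directly. Here the event is past and needs reconstructing, which a gap flag doesn't do. In both periods, subtract travel time to port and back from each nearby gap. Split inbound-then-outbound tracks with enough time left for a stop, using thresholds tuned per port. Check calls against receipts, extend each trip to the dock by travel time, and only then compare the periods.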